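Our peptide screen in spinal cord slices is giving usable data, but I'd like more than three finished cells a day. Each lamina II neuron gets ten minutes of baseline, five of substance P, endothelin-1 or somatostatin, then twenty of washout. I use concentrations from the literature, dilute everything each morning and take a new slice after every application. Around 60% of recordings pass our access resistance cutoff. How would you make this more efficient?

I'd stop waiting for washout on every cell. You discard the slice anyway, and those twenty minutes are over half of each recording. For the screen, take five minutes of stable baseline, five of peptide and five of wash, which cuts 35 minutes to 15. Keep the full washout for a few responders per peptide, and interleave vehicle runs to distinguish responses from rundown. Endothelin-1 often barely reverses in twenty minutes, so you lose least there. First, reanalyze your existing cells using the shorter windows to check that you get the same answers. Sparse synaptic events may still need the longer baseline.

Next, make failures cheap. Allow three to five minutes after break-in and abandon cells with marginal or rising access before any peptide goes on, so you can patch again in the same slice. Keep your cutoff as it is. If access is poor from the start, try slightly larger pipettes, around 4 to 5 MΩ, and freshly filtered internal. If it worsens later, check pipette drift and slice movement, and sort the failures by peptide. Nanomolar endothelin can constrict vessels in slices, disturbing access and even mimicking inhibition. If those runs fail more often or cells fall silent, try about 200 pM and choose cells away from visible vessels. The threshold may differ in spinal cord, so check that vessels stay still and neurons still respond.

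Then trim the turnaround. Freeze single-use aliquots at 1000 times the working concentration in low-binding tubes, pull pipettes beforehand, and shorten the inlet tubing. Flush the line and chamber before the next slice goes in, since residual peptide can desensitize it. If slices are limiting, or fade by afternoon, a second, staggered preparation may help more than faster recording.

Five or six cells a day seems a reasonable target. If you mainly need to know which neurons respond, calcium imaging gives you dozens per slice for substance P and endothelin, though somatostatin's inhibition is better measured by patching.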